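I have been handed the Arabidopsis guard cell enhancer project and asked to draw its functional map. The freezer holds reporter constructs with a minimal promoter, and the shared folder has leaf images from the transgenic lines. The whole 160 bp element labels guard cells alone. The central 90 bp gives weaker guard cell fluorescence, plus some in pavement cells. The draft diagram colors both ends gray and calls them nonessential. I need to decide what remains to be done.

I should replace those ends at constant length before calling them nonessential. Cutting them off shows only that the center works alone. Between altered ends, with different spacing and junctions, it might go completely dark. The pavement cell signal already hints that trimming changed its regulation.

I will substitute each end separately and both together, make the corresponding deletions, and compare guard cells and other cells against the whole element in several confirmed transgenic lines. I have little basis for predicting the outcome in plants, so the diagram will say "not yet tested by substitution."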